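Procedures that extract or separate can carry off loosely held components, leaving the impression that they were never there. In yeast, a protein that gathers into visible spots under mild heat may be missing when stress granules are spun out of broken cells. It probably lets go during preparation, and chemically crosslinking the cells first can reveal it.

Purifying the enzyme aPKC with its substrate probably costs it a small bound molecule, ADP. The pair then separates so readily on adding ATP that its regulators look dispensable, until the ADP is restored.

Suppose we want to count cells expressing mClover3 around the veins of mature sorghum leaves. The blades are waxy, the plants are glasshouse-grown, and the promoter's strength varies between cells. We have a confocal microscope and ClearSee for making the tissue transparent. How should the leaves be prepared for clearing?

Once again, something must stay put while its surroundings are washed out, and whatever is least secure is likeliest to go. The reporter is our counterpart of the granule protein or the ADP. Losing it would shrink the count and make expression look patchy. It cannot be reloaded, so the yeast remedy of stabilising first is the relevant one.

For sorghum this is a suspicion, borrowed from rice. There, mTurquoise2, mKOκ and tdTomato survive after 1.5 hours of fixation, mClover3 needs scraping plus three hours, and mNeonGreen fares badly even with overnight fixation. Begin with two or three razor scrapes and three hours in 4% formaldehyde, cycling the vacuum every 15 minutes. Then compare live scraped, freshly fixed and cleared pieces of one positive leaf at equal depth and settings. Shallow cells should stay bright. If they dim, revise the scraping and fixation before counting.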